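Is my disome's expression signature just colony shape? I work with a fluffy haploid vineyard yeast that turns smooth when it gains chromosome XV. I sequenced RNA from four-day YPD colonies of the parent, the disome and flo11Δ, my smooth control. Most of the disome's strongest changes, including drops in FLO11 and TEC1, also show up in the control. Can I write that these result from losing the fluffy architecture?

Best answer: So far you can write only that deleting FLO11 reproduces them. That deletion shifts many genes, even upstream regulators such as TEC1, whereas losing architecture can shift very few. Your disome represses FLO11, so the resemblance could come from reduced Flo11.

Make two independent cis3Δ isolates in the euploid parent. Check that they are smooth and retain most of their FLO11 transcript, because support for this control comes from just one background. If they stay fluffy, try other structural genes.

Sequence them with your three strains and calculate log2 fold changes against the parent. Leave chromosome XV out of normalization, and subtract one from its genes' values in the disome. Then plot each deletion against the disome and compare the sizes of the strongest changes. Overall correlations can look alike even when one control barely responds.

Use the quietest equally smooth mutant as your estimate of the architecture effect. If TEC1 falls in the disome and flo11Δ but holds steady there, report it as consistent with a response to reduced Flo11.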